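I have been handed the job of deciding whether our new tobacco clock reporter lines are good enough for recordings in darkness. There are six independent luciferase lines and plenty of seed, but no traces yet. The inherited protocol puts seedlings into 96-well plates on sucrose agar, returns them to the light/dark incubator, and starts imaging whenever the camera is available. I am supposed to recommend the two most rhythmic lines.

The open-ended wait bothers me most. Arabidopsis seedlings kept in wells for extra light/dark cycles can lose rhythm strength in subsequent darkness, with peaks slipping about an hour per cycle at first. If tobacco does likewise, I could discard a good line just because it was imaged last.

I will work backward from camera bookings and stagger my sowings. All lines will finish entrainment on growth plates, go into wells late in the day at the same age, and start recording at that dusk.

I cannot assume that one laboratory's Arabidopsis finding holds for tobacco. To find out, I will give one line zero, one, two or three cycles in wells, keeping age at recording equal, and look for trends in damping, phase and failed fits.

My ranking also has to include seedlings the software rejects, or a line with a few beautiful traces could win. Using one fitting window of at least three cycles, I will sum the fitted relative amplitude errors, add 1 per failure, and divide by all seedlings recorded. I will recommend the two lowest scorers and list their failure percentages.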